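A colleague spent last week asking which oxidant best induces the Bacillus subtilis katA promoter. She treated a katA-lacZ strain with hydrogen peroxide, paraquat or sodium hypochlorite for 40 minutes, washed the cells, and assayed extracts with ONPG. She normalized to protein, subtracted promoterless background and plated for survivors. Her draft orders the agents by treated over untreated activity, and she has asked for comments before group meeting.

The draft's order is not yet supported, because each reading reflects both how much enzyme was made and how much still works. Oxidants can inactivate LacZ or impair its translation, and these three need not do so equally. Surviving cells can contain damaged enzyme, and washing, normalization and background subtraction do not restore it.

The most useful change is to repeat the treatments in three independent cultures, collecting RNA alongside extract. She should measure katA and lacZ by quantitative RT-PCR against a stable reference, include reactions without reverse transcriptase, and order the agents by transcript induction.

Whether her particular doses interfere is unknown. To find out, she should expose extract from untreated, LacZ-expressing cells to each agent or solvent for 40 minutes, adding reductant only at the assay. She should also treat a constitutive fusion strain and compare its activity with its lacZ mRNA. A loss beyond replicate scatter in either test disqualifies activity at that dose. Dividing by the fraction retained in extract will not rescue it, since exposure inside cells differs.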